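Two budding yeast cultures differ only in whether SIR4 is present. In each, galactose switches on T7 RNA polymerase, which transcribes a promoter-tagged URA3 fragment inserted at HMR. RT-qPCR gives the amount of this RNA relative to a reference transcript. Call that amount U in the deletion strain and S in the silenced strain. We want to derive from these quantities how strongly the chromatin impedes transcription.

Grow in raffinose, add 2% galactose, and sample from zero to eight hours, evaluating U/S at around two.

To see why, let A(t) be unimpeded output and f(t) the fraction that silencing permits. With equal induction and negligible background, U = A(t) and S = A(t)f(t), so U/S = 1/f(t). Initially f is below roughly one percent. Leakage raises it to tens of percent under permanent induction, collapsing the ratio. Measuring the initial barrier thus requires a time when U is already large but S has scarcely left baseline.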